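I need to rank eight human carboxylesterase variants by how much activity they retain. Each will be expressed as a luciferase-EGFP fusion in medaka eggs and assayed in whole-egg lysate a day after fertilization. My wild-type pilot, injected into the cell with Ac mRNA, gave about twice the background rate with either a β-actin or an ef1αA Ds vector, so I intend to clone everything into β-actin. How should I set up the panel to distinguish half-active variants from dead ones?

A whole-egg lysate contains protein made anywhere in the egg, including outside the embryo. You therefore don't need to inject the cell, and doing so probably costs you most of the signal that would separate these variants.

Build the panel with ef1αA and inject the yolk. That pairing should give around 3.5 times your present expression. Your pilot could not reveal this, because promoters that tie in the cytoplasm differ about fivefold in yolk. Neither β-actin nor capped mRNA offers a comparable gain there.

1. First inject both wild-type vectors at both sites and compare esterase activity. The advantage rests on a single reporter in a single strain, so confirm it before cloning. Counting green eggs will not show the difference.
2. If it holds, put all eight fusions into the ef1αA Ds vector.
3. Make each mix with plasmid at 10 ng/µL and Ac transposase mRNA at 100 ng/µL.
4. Load one-cell eggs into wells without orienting them, and deliver 2–4 nL into the yolk. Allow 25% extra eggs, as only about two thirds will survive. Include wild-type and uninjected groups in every session.
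5. Keep the eggs at 28°C and harvest at one day, since waiting loses activity. Pick those that fluoresce, expecting the signal mostly in the yolk.
6. Grind them whole, initially 40 in 50 µL of buffer, and spin down the debris. Measure esterase and luciferase in the same supernatant.
7. At matched total protein, calculate (sample rate − uninjected rate) ÷ luciferase signal. Divide by the corresponding wild-type value to obtain the fraction of activity retained.
8. Repeat with independent clutches and rank the variants with confidence intervals.

A variant with strong luciferase but no esterase signal above the controls is inactive within your detection limit. If both signals are weak, repeat the injection before classifying it.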